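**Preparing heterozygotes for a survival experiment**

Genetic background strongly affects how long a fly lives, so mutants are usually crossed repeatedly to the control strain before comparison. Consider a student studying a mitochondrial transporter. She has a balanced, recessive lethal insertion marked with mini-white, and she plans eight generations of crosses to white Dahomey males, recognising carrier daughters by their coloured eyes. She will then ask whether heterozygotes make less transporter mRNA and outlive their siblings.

She should found a line from every eye shade, comparing flies of equal age and sex, and choose by PCR across the transposon-gene junction. Recombination can release an unlisted, darker insertion, so keeping the reddest daughters may discard her allele. Both insertions may be homozygous lethal. Expression also misleads, because a wrong line can run a third above normal while true heterozygotes fall only a quarter. How often stocks behave this way is unknown, and paleness proves nothing. She should cross until one pigmented shade remains, then repeat the PCR.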